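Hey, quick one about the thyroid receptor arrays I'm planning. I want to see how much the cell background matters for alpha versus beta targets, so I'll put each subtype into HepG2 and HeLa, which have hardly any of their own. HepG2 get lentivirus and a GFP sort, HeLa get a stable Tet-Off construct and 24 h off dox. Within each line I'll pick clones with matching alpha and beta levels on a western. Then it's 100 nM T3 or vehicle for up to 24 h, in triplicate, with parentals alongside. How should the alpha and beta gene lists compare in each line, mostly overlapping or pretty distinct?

The two subtypes have very similar DNA-binding domains, recognise the same response elements and recruit largely the same cofactors. At 100 nM T3, both should be saturated. Within one line they also encounter the same accessible chromatin, leaving limited scope for separate target sets.

Unequal receptor levels could create apparent selectivity, particularly if doxycycline washes out slowly in HeLa. Distinct lists would probably require a large imbalance, however, and matching clones should prevent that, provided the western uses a shared tag or calibrated antibodies and samples cells when hormone is added. The different delivery systems could also affect response sizes between lines, but they are common to both subtypes within each line and so should not distort that comparison.

Significance cutoffs are a likelier source of false differences. A gene induced 2.1-fold by alpha and 1.8-fold by beta can appear on just one list despite behaving almost identically. This can noticeably shrink a Venn diagram's overlap, so it is better to plot the fold changes against each other and test the subtype-by-hormone interaction.

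The lists should be mostly overlapping in each line, with differences mainly in the strength or timing of responses and few, if any, strictly subtype-specific genes. HepG2 and HeLa should differ from each other considerably more than alpha and beta do within either. The parentals will identify residual endogenous responses, and apparent subtype exceptions deserve a qPCR time course in independent clones.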